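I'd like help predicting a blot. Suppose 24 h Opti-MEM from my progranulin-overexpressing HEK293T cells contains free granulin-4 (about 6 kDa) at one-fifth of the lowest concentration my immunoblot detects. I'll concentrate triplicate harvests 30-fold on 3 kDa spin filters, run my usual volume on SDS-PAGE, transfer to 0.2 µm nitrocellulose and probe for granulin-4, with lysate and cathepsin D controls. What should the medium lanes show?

Start with the margin. Granulin-4 is at 0.2 times your detection limit, so concentrating it 30-fold would bring it to six times the limit with complete recovery. Because you are loading your usual volume, you need to recover only about 17% of it to reach the threshold.

Could such a small protein escape through the filter? Cutoffs are nominal, and granulins are compact, disulfide-rich domains, so some leakage is plausible. However, 6 kDa is twice the cutoff, a size at which these membranes normally retain most of a protein. As a rough calculation, if the filtrate carried granulin at 10% of its concentration above the membrane throughout the spin, you would recover about 70%. At 20%, you would still recover about half. To lose the band through leakage, the filtrate would have to carry more than half the retained concentration, which would be very poor performance for an intact 3 kDa filter. Allowing for some adsorption as well, a recovery of roughly 50–80% is reasonable, leaving you at about three to five times the detection limit.

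The 0.2 µm nitrocellulose suits a protein of this size, and ordinary transfer losses are already included in your blot's detection limit. The lysate provides a size comparison for cellular granulin-4, while cathepsin D helps you judge its origin: the precursor can be secreted normally, whereas abundant mature enzyme in the medium would suggest release of lysosomal contents.

All three medium lanes should therefore show a modest but detectable free granulin-4 band near the bottom of the gel, at around 6 kDa or at the position of the lysate's granulin-4 band. If your antibody also recognises the domain within the precursor, it will sit well below a much stronger full-length progranulin band at roughly 75–90 kDa.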